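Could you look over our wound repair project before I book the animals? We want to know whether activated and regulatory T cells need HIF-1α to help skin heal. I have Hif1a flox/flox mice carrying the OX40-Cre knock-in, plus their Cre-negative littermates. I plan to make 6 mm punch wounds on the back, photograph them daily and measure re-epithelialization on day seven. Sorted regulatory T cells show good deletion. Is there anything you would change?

I would change which animals you wound. OX40-Cre also recombines widely in healthy epidermis and hair follicles, so assume your mutants lack Hif1a in the very keratinocytes that close the wound. Littermates cannot separate that from a T cell defect.

Use your mice as marrow donors instead. Reconstitute irradiated, Cre-negative CD45.1 hosts with either Cre-positive flox/flox marrow or Cre-positive marrow with wild-type Hif1a. Wait eight to twelve weeks, confirm chimerism, then wound. If surviving host T cells could hide a defect, choose Rag-deficient hosts. Also give wild-type marrow to mutant and control hosts. A T cell effect should follow the donor, whereas an epidermal effect should follow the host.

Meanwhile, measure deletion in sorted keratinocytes and inspect unwounded skin from Rosa26 reporter crosses. The evidence for this activity rests on reporter imaging and one floxed gene, so your allele could differ. If it stays unrecombined in keratinocytes, intact mice may suffice.

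Pass one Cre copy through mothers, since the male germline often recombines, and don't cull mice merely because ear DNA gives a deleted band.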